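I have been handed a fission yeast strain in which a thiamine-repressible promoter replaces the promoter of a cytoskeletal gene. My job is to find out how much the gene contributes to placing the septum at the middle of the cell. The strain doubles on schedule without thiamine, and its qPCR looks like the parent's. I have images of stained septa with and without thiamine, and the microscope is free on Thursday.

I should also image the wild-type parent and an add-back, meaning this strain with the gene reintegrated under its own promoter and terminator, all with and without thiamine. Swapping the promoter may already have disturbed septum placement, whatever growth and qPCR say. My current images would then show only the extra damage from repression.

I'll score the fraction of centered septa in wild type (W), untreated cells (U) and repressed cells (R), then examine U/W before R/U and the total, R/W. If U is low and the add-back restores it, the gene matters even if thiamine changes little.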